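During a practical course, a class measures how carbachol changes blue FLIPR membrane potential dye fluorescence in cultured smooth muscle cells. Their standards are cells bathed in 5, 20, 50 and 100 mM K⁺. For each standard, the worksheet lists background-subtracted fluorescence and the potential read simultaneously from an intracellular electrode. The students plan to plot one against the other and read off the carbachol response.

**1. How do these standards arise?**

Raising external K⁺ depolarises the cells, so more anionic dye enters and fluorescence rises.

**2. When would such a curve mislead, and does this one?**

It can mislead when voltages are predicted from unsuitable borrowed permeabilities, or from the Nernst equation in cells that K⁺ does not dominate. Here an electrode measured every voltage, so the plan is sound.

**3. How should the class proceed?**

They should fit ln(F) against the recorded millivolts, then divide carbachol's ln(F/F0) by that slope, where F is plateau fluorescence and F0 is baseline.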